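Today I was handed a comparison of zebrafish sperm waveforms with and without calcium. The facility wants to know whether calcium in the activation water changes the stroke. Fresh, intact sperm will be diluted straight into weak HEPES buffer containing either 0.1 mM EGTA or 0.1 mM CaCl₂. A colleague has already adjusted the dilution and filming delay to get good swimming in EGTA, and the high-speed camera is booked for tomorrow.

The usual approach is to settle conditions in EGTA and then add calcium, and its flaw is that a recipe can pass in EGTA yet leave every calcium sample still. That happens with demembranated zebrafish sperm, whose motors run on whatever ATP is pipetted in. More ATP buys a quicker beat from fewer cells, particularly at pCa 4. For those preparations, I would titrate in calcium from 50 µM ATP, with 50 µM ADP present.

These sperm, though, keep their membranes. They supply their own ATP and start swimming when diluted into hypotonic medium. I am adding no nucleotide, so there is no bath concentration for me to set too high.

I will keep my colleague's settings and run the calcium samples alongside the controls. I will split each male's milt between the solutions, match osmolality and temperature, and film at the same delay, fast enough to resolve the live beat. Then I can compare waveforms and the percentage swimming in the ordinary way.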